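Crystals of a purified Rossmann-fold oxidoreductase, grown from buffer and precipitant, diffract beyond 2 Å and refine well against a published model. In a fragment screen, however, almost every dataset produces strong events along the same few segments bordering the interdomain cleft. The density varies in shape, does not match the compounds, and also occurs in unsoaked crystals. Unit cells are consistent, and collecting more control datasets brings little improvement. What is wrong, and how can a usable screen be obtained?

The likeliest problem is an empty or partly occupied cofactor site, leaving its loops free to differ between crystals despite good resolution and consistent cells. PanDDA flags departures from the average density, so the events report that variation, which extra controls only resample.

Check the Rossmann site for weak pyrophosphate density, and whether the published structure contained cofactor. Then co-crystallise with a saturating amount, about 5 mM, of the appropriate cofactor, probably NAD or NADP, seeding if necessary and keeping it in soaks and cryoprotectant. You lose little, since fragments in that pocket tend to be unselective. Collect about 40 new solvent controls, complete the ground-state model and confirm the cleft is quiet before rescreening. Only if it still moves, add a substrate analogue, accepting that this blocks its pocket.

To target the cofactor pocket itself, strip residual cofactor and seek a uniform apo form. Existing data may be rescued by clustering on local conformation and running PanDDA per cluster.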